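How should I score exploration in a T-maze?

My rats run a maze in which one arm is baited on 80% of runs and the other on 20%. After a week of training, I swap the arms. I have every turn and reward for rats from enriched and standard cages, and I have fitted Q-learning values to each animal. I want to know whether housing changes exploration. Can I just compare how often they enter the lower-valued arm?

Split those entries by direction before comparing anything. Call each rat's pre-swap favourite "old". Using pre-choice values after the swap, calculate the proportion of old-arm entries when Q(old) < Q(new), and of new-arm entries when Q(new) < Q(old). Report both denominators.

The first proportion mixes exploration with habit, because a practised turn can persist for dozens of runs after the values cross. Dropping early runs therefore won't rescue your score. The second runs against habit, although it rests on few runs and may reflect quick relearning.

Next, score the plateau before the swap, where habit and value agree. Generally more random rats should score higher there too. An excess only towards the old arm afterwards suggests habit or slow relearning.

These checks aren't a validated correction, so simulate rats differing only in habit, then only in randomness, on your baiting schedule. If your analysis can't tell them apart, report a "lower-value choice rate" and give both readings.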